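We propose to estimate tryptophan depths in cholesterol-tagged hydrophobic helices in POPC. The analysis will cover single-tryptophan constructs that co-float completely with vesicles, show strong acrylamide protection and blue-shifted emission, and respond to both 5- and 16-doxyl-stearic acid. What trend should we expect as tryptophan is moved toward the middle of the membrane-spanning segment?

Review. Free peptide might ordinarily dilute the signal, but complete co-flotation removes that concern.

The estimates rely on movable depth markers, which can make a target outside a layer seem to lie within it. For anchored peptides, 16-doxyl alone can quench an exposed tryptophan, probably by reaching the surface. That mistake requires a residue that is actually exposed. Yours will be shielded from water, spectrally shifted and quenched by both probes, which are the conditions in which conventional analysis is appropriate.

Expect quenching by 16-doxyl to grow relative to 5-doxyl as tryptophan approaches the bilayer centre. Compare the probes at matched membrane concentrations and calculate approximate depths in the usual way. I support the paragraph as written.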